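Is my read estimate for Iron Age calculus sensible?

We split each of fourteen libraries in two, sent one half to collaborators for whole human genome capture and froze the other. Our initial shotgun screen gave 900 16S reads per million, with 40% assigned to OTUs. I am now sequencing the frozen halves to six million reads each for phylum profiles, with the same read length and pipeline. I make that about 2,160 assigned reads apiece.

Yes. A discount would be needed for reads from the captured halves, because human genome capture can roughly halve OTU assignment in calculus while leaving phylum profiles similar. That can happen even with a stable 16S fraction, under 1% human DNA and longer human fragments.

Your frozen halves never met the baits, so they are ordinary shotgun libraries and the screening rate applies. Use 6 × 900 × 0.40 = 2,160, book the run as planned, and pick your rarefaction depth from the assigned counts as usual.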